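Can two strong signals add up to silence? When alternating current is applied to the cerebellum, neurons downstream often fire at two moments half a cycle apart. The customary measure of synchrony treats each spike as a direction around a circle and averages them. Opposite directions cancel, so a precisely timed neuron can score near zero. Any summary of opposing contributions can fail this way.

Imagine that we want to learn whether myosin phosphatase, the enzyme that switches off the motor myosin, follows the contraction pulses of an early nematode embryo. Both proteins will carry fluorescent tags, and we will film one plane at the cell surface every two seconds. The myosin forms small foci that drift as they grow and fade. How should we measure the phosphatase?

Opposing contributions can arise in space as well as time. If a focus collects enzyme from its neighbourhood, the brightening centre and dimming surround are like the two groups of spikes. A region containing both would report little, and we would miss a real pulse. Neuroscientists can rescue their score by doubling the angles, but here the areas must be measured separately.

In fruit fly follicle cells, phosphatase moves toward myosin-rich patches while its level across the basal surface remains almost constant. For the worm that is only a suspicion, which measuring at two scales should settle. Place a small region on each focus using myosin alone, and have it follow the focus as it drifts, without reselecting the brightest pixels in every frame. Check with an inert fluorescent protein for brightening caused by contraction itself. Then compare local phosphatase with the mean over the whole imaged surface. Local pulses with a flat total would suggest redistribution.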